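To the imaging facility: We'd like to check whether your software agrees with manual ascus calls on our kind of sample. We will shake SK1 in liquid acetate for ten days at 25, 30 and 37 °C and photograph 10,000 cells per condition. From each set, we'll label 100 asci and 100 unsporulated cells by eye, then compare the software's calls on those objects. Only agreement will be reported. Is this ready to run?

One sample pushes a standard culture method close to the organism's limit, where output may say as much about the method as about the cells. SK1 sporulates poorly in liquid at 37 °C despite doing well on plates, so these flasks would mislead anyone estimating its heat tolerance.

Your result, though, is agreement on a fixed number of objects from each class. A low yield alters neither that number nor the comparison. Even a few percent of 10,000 cells supplies several hundred asci, comfortably more than you need.

Please go ahead with the liquid cultures as written. Use the same imaging settings throughout, finish the manual labels before viewing our output, and report agreement for each class separately.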